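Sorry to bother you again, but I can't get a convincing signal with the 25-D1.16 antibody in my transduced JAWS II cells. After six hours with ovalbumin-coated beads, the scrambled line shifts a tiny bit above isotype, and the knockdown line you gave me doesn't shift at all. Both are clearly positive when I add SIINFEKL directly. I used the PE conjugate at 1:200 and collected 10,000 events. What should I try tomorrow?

I'd switch to a T cell readout if you can, because you are probably at the antibody's detection limit. Direct SIINFEKL loading produces far more complexes than cross-presentation does, so your staining works, but you can't yet conclude that the knockdown presents less.

Tomorrow, plate 50,000 to 100,000 cells per well with three bead doses and add 100,000 B3Z cells overnight, reading with CPRG. OT-I cells with CD69 staining are more sensitive still. Include BSA-coated beads and a SIINFEKL titration from 1 pM to 10 nM to check that both lines present limiting peptide equally.

For another try with the antibody, extend the bead incubation to 16 to 24 hours. Block Fc receptors, try 1:50 and 1:100 for 45 minutes on ice, and collect at least 30,000 live singlets. Gate on bead-containing cells, and use BSA-bead cells stained with 25-D1.16 as your baseline, since beads can alter background. If your vector expresses GFP, the APC conjugate avoids spillover into PE.

Check bead uptake and total H-2Kb in both lines too. JAWS II cells can be low in class I, and overnight interferon gamma raises it, although it also alters processing. If even the scrambled line fails to stimulate T cells, coat fresh beads and test them on BMDCs. And it's no bother at all.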